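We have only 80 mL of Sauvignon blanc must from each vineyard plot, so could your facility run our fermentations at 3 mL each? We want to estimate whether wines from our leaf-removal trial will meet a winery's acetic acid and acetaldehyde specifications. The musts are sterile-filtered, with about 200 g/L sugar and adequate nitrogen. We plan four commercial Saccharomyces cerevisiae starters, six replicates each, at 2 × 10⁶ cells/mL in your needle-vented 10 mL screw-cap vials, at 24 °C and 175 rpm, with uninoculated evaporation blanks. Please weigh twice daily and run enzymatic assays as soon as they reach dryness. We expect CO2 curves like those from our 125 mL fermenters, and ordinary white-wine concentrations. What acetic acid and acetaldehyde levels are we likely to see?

Let's see what changes at 3 mL. The sugar, nitrogen and inoculum are ordinary, and sterile filtration removes acetic acid bacteria, so the must gives little reason to expect trouble. Each vial holds 0.6 g of sugar and should lose about 0.29 g as CO2, which is easily weighed, with the blanks correcting for water loss. Your curves could well resemble those at 125 mL.

But there are also 7 mL of air above the liquid. That's about 2 mg of oxygen, or over 600 mg per litre of must, whereas a winery might deliberately add around 10 mg/L. Would the CO2 clear it? You'll make roughly 160 mL, enough to flush the headspace many times, though only once fermentation gets going. Until then, shaking at 175 rpm keeps feeding oxygen to the yeast. And as the outflow fades near dryness, air can diffuse back through the needle. Even 0.1 mg is over 30 mg/L at this scale, and with twice-daily weighing a finished vial could shake for hours before we catch it.

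Does that matter for these two compounds? Unfortunately, both respond to oxygen. Aerated yeast can reoxidize NADH without reducing acetaldehyde to ethanol, leaving more to accumulate or become acetate, and late oxygen lets them turn ethanol back into acetaldehyde. Some acetaldehyde will escape with the gas, but we can't count on that balancing out, and acetic acid will stay. Prompt assays won't undo what has already formed, and uninoculated blanks won't reveal it. Nor could we safely apply one correction, because the starters may respond differently.

So rather than the usual 0.2 to 0.5 g/L acetic acid and few tens of mg/L acetaldehyde, I'd expect both to run high, plausibly approaching or exceeding 1 g/L and 100 mg/L. Those are rough expectations, and findings on this effect vary from lab to lab, but the risk is that a plot fails the specification because of our vials.

I'd therefore run the 3 mL fermentations only with the headspace flushed with nitrogen and the open needles replaced by one-way valves or airlocks. Before committing your plot samples, let's compare that arrangement with your 125 mL fermenters on a spare must, and go on once both compounds agree.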